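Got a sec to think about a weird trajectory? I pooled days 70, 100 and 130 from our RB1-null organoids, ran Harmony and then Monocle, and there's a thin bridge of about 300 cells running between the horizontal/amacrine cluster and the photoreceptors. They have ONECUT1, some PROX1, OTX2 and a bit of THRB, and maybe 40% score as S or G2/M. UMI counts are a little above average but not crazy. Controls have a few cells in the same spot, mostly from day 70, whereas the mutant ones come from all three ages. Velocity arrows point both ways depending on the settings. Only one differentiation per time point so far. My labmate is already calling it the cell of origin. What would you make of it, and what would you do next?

I see two good candidates. One is a real, normally transient cone/horizontal progenitor state that persists without RB1. OTX2, ONECUT1 and THRB fit that population, as does finding it mainly at day 70 in controls. The other, especially in older mutants, is proliferating tumor-like cone precursors, which can express ONECUT1 and PROX1 and so could form a bridge without any lineage transition. You may have both. Calling it the cell of origin is premature, though: the strongest human evidence favors maturing cone precursors, and unstable velocity gives you no direction.

I'd work through it in this order:

1. Exclude doublets, since modest UMI counts don't clear them. Run scDblFinder per library and compare the bridge with simulated horizontal/photoreceptor doublets. Real intermediates should have genes enriched over both neighbors.
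2. Reanalyze each age without Harmony, with and without cell cycle regression, because integration or shared proliferation genes can create bridges. Check coexpression after ambient RNA correction too.
3. Stain both genotypes for OTX2, ONECUT1 and Ki67, using existing blocks if possible. Either candidate could give triple-positive nuclei, so also stain ARR3, ONECUT1 and Ki67 together.
4. Repeat at days 70 and 130 in three differentiations, with about five organoids per group and a two-hour EdU pulse, since age and batch are currently confounded.

If the cells carry a broad cone program (ARR3, PDE6H, GNGT2) and appear mainly within established lesions, favor tumor cones expressing horizontal markers. If they still look like progenitors, test origin by lineage tracing, or by deleting RB1 in these progenitors versus cone precursors and comparing sustained growth.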